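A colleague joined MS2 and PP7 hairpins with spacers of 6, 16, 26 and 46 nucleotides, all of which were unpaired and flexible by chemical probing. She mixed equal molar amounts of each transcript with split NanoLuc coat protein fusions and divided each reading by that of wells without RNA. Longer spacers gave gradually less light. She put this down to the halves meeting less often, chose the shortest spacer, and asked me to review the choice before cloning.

Her reading is sound, and she should clone the 6-nucleotide version.

A spacer series needs more careful treatment when the additions form a helix within a rigid junction. Each new base pair then turns one hairpin about 33 degrees relative to the other. An intermediate length can go dark because the reporter halves face apart, while a longer one brings them back into line. In such a tag I would count added pairs and look for a rebound before blaming distance.

Her probing shows that these spacers are unpaired and flexible. They hold the hairpins at no fixed angle, so the bound proteins can sample many orientations at every length. A longer tether simply lowers the effective concentration of one half near the other, which fits her gradual decline. Converting these lengths to degrees would have no physical meaning, and there is no reason to fill the gaps in search of a periodic peak.

She matched the RNA amounts and used the appropriate background. I approved the choice as written.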